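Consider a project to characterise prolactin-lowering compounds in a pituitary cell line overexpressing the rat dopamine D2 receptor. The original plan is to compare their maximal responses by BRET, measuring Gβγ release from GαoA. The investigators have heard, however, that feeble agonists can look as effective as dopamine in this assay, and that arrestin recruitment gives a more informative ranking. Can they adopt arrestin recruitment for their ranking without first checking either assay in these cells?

They should run a pilot first. In HEK293 cells overexpressing the long D2 isoform and GαoA, even very weak agonists can attain dopamine's maximum at 10 minutes, most likely because coupling is efficient enough for slight activation to saturate the signal. Arrestin recruitment with added GRK2 does separate them, giving maxima from roughly a tenth of dopamine's to full. Laboratories do not all obtain the same GαoA result, however, and in a pituitary line it is an expectation to verify.

Titrate dopamine and aripiprazole, a weak partial agonist, to about 10 µM in both assays, using one read time. Cotransfect GRK2 for the arrestin measurement, since leaving it out can sacrifice around two thirds of the signal. Express aripiprazole's plateau as a fraction of dopamine's in each assay.

A clearly submaximal GαoA plateau means that the original plan can rank weak compounds, although stronger partial agonists may still tie with dopamine. If aripiprazole is full at GαoA and partial in the arrestin assay, rank the series by arrestin recruitment.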